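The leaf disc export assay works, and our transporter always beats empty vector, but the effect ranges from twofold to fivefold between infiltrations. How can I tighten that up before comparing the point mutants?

Put empty vector, wild type and mutant in separate patches on the same leaf, and compare them within that leaf. A twofold to fivefold range between infiltrations is ordinary for transient expression, and pairing cancels much of it. Report each mutant as a percentage of wild type after subtracting empty vector from both.

To find the main source of variation, plot the raw values from your existing runs. If wild type moves while empty vector stays steady, suspect expression. If empty vector moves, suspect leakage or loading, since small changes in that denominator produce large changes in the ratio.

The plants are the likeliest cause. Assuming Nicotiana benthamiana, use plants four to five weeks old, take the same two expanded leaves, and rotate patch positions. Harvest at a fixed interval, usually two or three days, at the same time of day.

Next comes the Agrobacterium. Grow fresh cultures to a similar density and resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone for two to three hours. Keep each construct at an OD600 of about 0.3, with p19 at 0.1 throughout.

Disc handling accounts for much of the background. Use a sharp punch, avoid veins and syringe marks, and time the washes identically. Pool four to six discs per patch, sample while export is linear, and express it as a fraction of the substrate in medium plus discs to correct for loading.

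For the comparison, start with six plants on each of three infiltration days, treating plants as replicates and day as a block. Freeze spare discs for a blot and check localization of inactive mutants, since missing or misplaced protein also looks dead. Run one wild-type dilution series first, because a saturated assay hides partial defects. If the paired results still scatter, add a fluorescent or luciferase reference on the same T-DNA to track expression in each patch.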